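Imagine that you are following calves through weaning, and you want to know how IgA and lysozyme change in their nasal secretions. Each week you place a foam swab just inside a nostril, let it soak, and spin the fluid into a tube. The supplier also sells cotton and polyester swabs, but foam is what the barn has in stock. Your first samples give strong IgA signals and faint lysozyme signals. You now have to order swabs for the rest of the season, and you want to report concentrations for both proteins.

You will be tempted to order more foam, on the grounds that consistency takes care of everything. But your assay sees only what the swab gives back, and absorbents can retain one protein while releasing another. That faint signal could mean little lysozyme in the calf, or plenty left in the foam. A constant proportional loss might preserve your rankings, but it would understate concentrations and could push weak samples below detection.

We know this can happen in salmon mucus, where wipes tend to preserve specific IgM but lose complement C5, and gauze tends to do the reverse. That evidence is limited to a few products and cannot tell you which swab suits a calf. You have to find out.

First, collect secretion without an absorbent, by gentle aspiration, from about twenty animals if you can. Second, mix each sample and divide it into equal aliquots, say 300 µL, one for each swab material and one for a control. Third, load them into 0.45 µm centrifugal filters containing comparable amounts of each material, with none in the control. That control matters most, because comparing swabs only with each other would hide a loss they all share.

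Fourth, spin everything alike. Ten minutes at 13,000 × g and 4°C is a reasonable starting point. Fifth, assay both proteins against standard curves, keeping matched aliquots on one plate. Sixth, calculate percentage recovery as 100 times the swab concentration divided by the control concentration.

Now choose separately for each protein, looking for high, consistent recovery in both weak and strong samples. A nonsignificant loss does not prove full recovery. If different materials win, use both, fix their sampling positions, and never pool their fluids. Confirm that each yields enough liquid without hurting the animal, and repeat the test whenever you change brand, species or target.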